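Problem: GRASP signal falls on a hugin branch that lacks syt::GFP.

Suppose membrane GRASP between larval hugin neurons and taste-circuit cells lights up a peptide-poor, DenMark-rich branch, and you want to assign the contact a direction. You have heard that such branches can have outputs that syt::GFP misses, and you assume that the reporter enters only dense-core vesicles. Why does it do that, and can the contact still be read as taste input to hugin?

Compare vesicle reporters before drawing any arrow. Cross the hugin driver separately to nsyb::GFP and syt::GFP, process both identically for GFP and hugin peptide, and judge the contact against a peptide-rich branch in each larva. A peptide-free stretch labelled by nsyb::GFP alone is a candidate output.

The effect is real in larval CCAP neurons, whose midline arbors make clear-vesicle outputs despite scant syt::GFP, while their peptide-rich fibres shine. Your explanation is less secure. Sorting into dense-core vesicles would fit the close match between syt::GFP and peptide, but a reporter that is merely fainter could produce that picture too. Nor does it follow that hugin cells behave alike.

Membrane GRASP gives no direction, and nsyb::GFP can both mark neurites without proving synapses and miss real outputs. Two negative reporters therefore leave the question open. Use immunogold electron microscopy to seek clear-vesicle clusters or a dense bar in hugin profiles opposite a postsynaptic thickening, without insisting on T-bars. Until you have that evidence, enter this contact in the diagram without an arrowhead.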